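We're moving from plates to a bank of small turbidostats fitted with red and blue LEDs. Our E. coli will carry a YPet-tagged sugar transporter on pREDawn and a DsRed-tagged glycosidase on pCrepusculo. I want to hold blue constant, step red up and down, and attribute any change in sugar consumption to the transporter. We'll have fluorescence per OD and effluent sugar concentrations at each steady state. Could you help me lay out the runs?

Change the red plasmid before scheduling them, because constant blue may not mean constant glycosidase. In CmpX13 cells with YPet on pREDawn and DsRed on pCrepusculo, DsRed per OD is lower without red than with it. Your fusions and reactors differ, but plan for the same behavior, which could pass off a glycosidase effect as a transporter effect. Repression by pREDawn's cI is one candidate cause, and an effect of its heavy output on growth or copy number is another. Neither is established, so don't count on a turbidostat to remove it.

1. Move the transporter to inverter-free pREDusk. With pCrepusculo, this gives reporters that each follow their own color.
2. Reverse the red program, since red will now shut expression off. Check that a maximum roughly sevenfold lower supplies enough transporter.
3. Keep blue moderate, as very strong blue may trigger either red circuit. A workable starting point is 624 nm and 463 nm, pulsed together for 20 seconds on and 180 seconds off.
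4. Assign vessels to every combination of several red and blue intensities, from zero to your working maxima. Read both reporters at steady state. DsRed should stay level as red varies, and YPet as blue varies.
5. If you need pREDawn's output, run its grid in triplicate, reaching about 8 µW/cm² of time-averaged red at the cells for full activation. Use it if both reporters pass.
6. If red moves DsRed, repeat separately with empty pREDawn-MCS and empty pREDusk-MCS. If the shift vanishes with both, lower pREDawn's output and retest. If it remains only with empty pREDawn, the inverter is implicated, though not necessarily cI, so change to pREDusk. If it remains with both, investigate the light or the shared sensor.

Start the sugar runs with pREDusk once its grid is clean, and reserve pREDawn for a demonstrated need and a passed grid.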